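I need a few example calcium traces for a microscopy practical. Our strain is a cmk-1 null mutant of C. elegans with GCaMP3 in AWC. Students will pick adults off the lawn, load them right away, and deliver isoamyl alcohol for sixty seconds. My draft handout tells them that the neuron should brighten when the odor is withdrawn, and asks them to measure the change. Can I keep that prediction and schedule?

You can keep both. With wild-type adults, this schedule would be a problem, because worms that have just been eating can show no detectable AWC rise after a brief pulse. They need a spell on a food-free plate first. But your strain lacks the kinase CMK-1, and these mutants respond robustly whether fed or starved. You have no reason to add a waiting period.

Have the students load and record as planned. They should all use the same baseline window for F₀ and calculate ΔF/F₀ = (F − F₀)/F₀. Pool at least ten animals across the class, and graph the individual peaks following withdrawal together with the average. Include some switches with buffer in both lines, so that they can see how large a peak noise alone produces.

Not every laboratory finds the same effects of feeding, so rehearse once with your strain and equipment to verify the rise. Put the genotype on the handout too, so that nobody assumes the same schedule will work for wild type.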